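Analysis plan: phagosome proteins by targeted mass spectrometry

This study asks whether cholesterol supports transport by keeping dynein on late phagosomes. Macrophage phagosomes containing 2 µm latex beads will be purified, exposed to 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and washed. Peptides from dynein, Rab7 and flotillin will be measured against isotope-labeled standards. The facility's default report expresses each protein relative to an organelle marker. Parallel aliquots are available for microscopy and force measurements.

The primary outcome will be the amount of each protein per bead. Marker scaling will be switched off, because extraction is expected to deplete Rab7 and flotillin by about half while dynein remains attached and disperses. The default report would turn that into a spurious twofold enrichment of dynein. Isotope standards correct analytical variation but cannot correct for a marker that left before digestion.

Washed suspensions will be equalized by optical density at 600 nm, calibrated with known bead concentrations, and will receive equal amounts of standard. Within the assay's linear range, we will calculate the following for each protein and dose:

Retention = (treated amount per bead) / (untreated amount per bead).

Filipin staining will verify cholesterol depletion. Because evidence from different groups is mixed, these retention values will serve as our own test of the expected pattern and of any proposed reference protein.

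Distribution will be assessed by a blinded analyst, who will draw circumferential confocal profiles on at least 20 dynein-stained phagosomes per condition. Profile means should track the peptide measurements. A preserved mean with a reduced within-profile standard deviation will be read as evidence of dispersal, subject to the diffraction limit.

Transport will be a separate outcome, since it can fail with a full complement of motors. We will record the proportion moving, their speed, and the time spent above half-maximal load in an optical trap at matched stall forces. Fewer moving phagosomes and briefer stalls at normal speed will indicate impaired cooperation. Identically treated motor-coated beads will control for direct inhibition.

Cyclodextrin alone cannot distinguish the effect of dispersal from that of Rab7 depletion. An additional arm will therefore receive purified lipophosphoglycan. A transport defect in that arm will support a role for clustering only if dynein disperses while cholesterol, Rab7 and dynein levels are all maintained.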